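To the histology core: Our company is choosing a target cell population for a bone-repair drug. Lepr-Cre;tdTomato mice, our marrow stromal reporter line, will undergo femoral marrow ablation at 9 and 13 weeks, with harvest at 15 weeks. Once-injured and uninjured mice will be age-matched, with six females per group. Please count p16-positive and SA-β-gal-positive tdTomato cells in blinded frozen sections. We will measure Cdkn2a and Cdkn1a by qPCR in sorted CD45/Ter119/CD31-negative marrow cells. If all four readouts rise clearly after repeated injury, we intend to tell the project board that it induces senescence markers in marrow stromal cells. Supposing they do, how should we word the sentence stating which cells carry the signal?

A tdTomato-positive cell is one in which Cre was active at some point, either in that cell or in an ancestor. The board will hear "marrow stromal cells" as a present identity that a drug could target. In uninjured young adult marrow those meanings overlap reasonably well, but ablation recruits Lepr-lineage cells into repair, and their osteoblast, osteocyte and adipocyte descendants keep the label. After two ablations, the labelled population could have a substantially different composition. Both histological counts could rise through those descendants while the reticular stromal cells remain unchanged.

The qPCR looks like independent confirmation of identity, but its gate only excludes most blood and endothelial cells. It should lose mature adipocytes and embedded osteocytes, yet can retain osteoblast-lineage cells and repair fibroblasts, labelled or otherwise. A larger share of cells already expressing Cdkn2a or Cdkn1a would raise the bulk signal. The working assumption has been that all four readouts describe the same cells. Yet if sorting loses adipocytes, what prevents them from supplying the staining while other cells supply the RNA? Nothing in this design does. A labelled adipocyte appears in section as a thin red rim with a flat nucleus, easily scored as a stromal cell. If repeated injury diverts the lineage into fat, both counts could climb without a higher positive rate in stroma.

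Logic makes that possible but cannot rank fat against bone. It took experiments to show that marrow fat tends to increase after a second ablation, and that both stains lie mainly in adipocytes. That knowledge has a narrow base, so the proportions need measuring in your own sections.

Write: "Repeated ablation increased senescence-associated markers in Lepr-lineage cells, with labelled adipocytes a likely main source; an increase within stromal cells is not yet established." To avoid targeting the wrong population, co-stain for perilipin and LepR and count adipocytes and stroma separately before naming either.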